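**When an antagonist seems inactive**

A hasty reader, seeing a channel's chemical modification slow only modestly when the reagent's charged form is mostly removed, would dismiss that form as irrelevant. But at high concentrations the rate is near its ceiling, probably set by slow exposure of the site. An output near its limit can conceal large losses of something essential.

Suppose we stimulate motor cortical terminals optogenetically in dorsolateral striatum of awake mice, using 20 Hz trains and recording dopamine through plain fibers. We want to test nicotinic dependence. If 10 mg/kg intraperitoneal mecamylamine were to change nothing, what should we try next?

Unblocked receptors, like the leftover reagent, may suffice under strong drive, so abandoning the hypothesis would be premature. Dilution resolves the channel case, but weaker light is not a proven fix here.

In dorsomedial striatum, this injection can spare dopamine evoked optogenetically from prelimbic and anterior cingulate terminals while strongly reducing sensory responses, whereas local infusion removes about 60% of the optogenetic signal. The explanation is untested, and your region needs its own check:

1. Add infusion access, or prepare a new cohort with optofluid cannulas.
2. Record 7.5 minutes of baseline.
3. Infuse 2 µg/µL mecamylamine at the recording site, at 0.06 µL/min for about ten minutes.
4. Record again, and compare the percentage remaining with saline sessions in the same mice.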